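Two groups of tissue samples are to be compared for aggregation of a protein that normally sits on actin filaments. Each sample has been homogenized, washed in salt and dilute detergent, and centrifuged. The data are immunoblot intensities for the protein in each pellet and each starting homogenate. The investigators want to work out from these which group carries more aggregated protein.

Filament-bound protein sediments along with aggregates, and actin survives even high salt and 0.2% sarkosyl. Pellet signal is therefore P = fB + rA, where B is bound protein, A is aggregate, and f and r are their recoveries.

When fB dominates, halving B roughly halves P, even if A rises. Reading A requires f near zero while r stays appreciable.

So strengthen the washes until actin is undetectable but a known aggregate remains, and compare groups using those pellets. The binding explanation is inferred, so check your target by blotting both preparations.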